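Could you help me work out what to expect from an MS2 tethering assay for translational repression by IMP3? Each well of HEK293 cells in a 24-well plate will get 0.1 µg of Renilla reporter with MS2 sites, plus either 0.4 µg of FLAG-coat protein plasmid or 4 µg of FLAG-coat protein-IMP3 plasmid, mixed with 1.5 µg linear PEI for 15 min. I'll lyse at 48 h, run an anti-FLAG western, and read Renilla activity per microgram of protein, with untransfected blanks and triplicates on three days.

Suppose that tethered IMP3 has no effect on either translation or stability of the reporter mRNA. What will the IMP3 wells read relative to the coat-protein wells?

The IMP3 wells will very probably read much lower, mimicking repression even though IMP3 does nothing to the reporter.

The question is whether both groups receive the same amount of reporter, and here they won't. Your control mix has 1.5 µg PEI for 0.5 µg total DNA, a 3:1 mass ratio that normally works well. The IMP3 mix has the same PEI for 4.1 µg, about 0.37:1. That lowers the nitrogen-to-phosphate ratio from roughly 23 to roughly 3, where complexes carry little positive charge and deliver DNA poorly. The reporter is in those same complexes, so its delivery falls too, although I can't predict the exact size of the drop.

Normalizing to protein won't correct this, because untransfected cells also contribute protein. Replicates will reproduce the bias, and a FLAG band only confirms that some fusion protein was made.

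Give every well the same total DNA, about 0.5 µg with 1.5 µg PEI, balancing with empty vector. Include a firefly control lacking MS2 sites, and measure reporter mRNA. An inactive IMP3 should then give a normalized ratio near 1.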